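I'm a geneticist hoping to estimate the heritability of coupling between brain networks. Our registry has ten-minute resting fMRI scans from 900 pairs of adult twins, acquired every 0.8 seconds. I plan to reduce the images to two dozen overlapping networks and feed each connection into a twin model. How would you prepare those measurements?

I would add stochastic PROFUMO fits with 100 and 150 modes before estimating heritability. With two dozen, separately fluctuating subnetworks must share a time course, so some of your phenotypes could be spurious connections. Bigger fits represent those subnetworks alongside their parent networks, and regularised partial correlations typically become sparser and far more consistent across people.

Inspect group and individual maps to see how many real modes remain. The classic algorithm sometimes retains just 40 or so, and replacing it is not always sufficient. Finally, check agreement between unrelated participants using time courses estimated without the group prior, which could itself make people look alike.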